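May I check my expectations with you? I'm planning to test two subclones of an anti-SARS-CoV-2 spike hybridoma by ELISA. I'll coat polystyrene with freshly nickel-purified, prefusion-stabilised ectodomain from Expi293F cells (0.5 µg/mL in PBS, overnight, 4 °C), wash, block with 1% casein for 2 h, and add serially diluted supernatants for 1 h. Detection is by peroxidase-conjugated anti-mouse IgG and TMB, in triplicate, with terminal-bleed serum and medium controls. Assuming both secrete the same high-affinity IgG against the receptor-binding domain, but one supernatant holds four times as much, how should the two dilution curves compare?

You should get two curves of the same shape, with the richer supernatant shifted fourfold towards higher dilution. That is two steps in a twofold series, or about 0.6 log units. Since the antibody is identical, a 1:400 dilution of the richer sample should read like 1:100 of the other. They will share a plateau if both start concentrated enough to saturate, and both will fall to the medium background.

I do pause over the cold coating step, because some prefusion-stabilised spike ectodomains lose trimer structure at 4 °C. But that mainly develops over days of storage, and yours is fresh and spends one night there. The receptor-binding domain is also a fairly robust, independently folding unit. Even if some epitopes were lost, both supernatants would meet the same coating with the same antibody, so both signals would fall together and the spacing would remain.

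So I'd coat as planned and compare the dilutions giving half-maximal signal, which should differ about fourfold.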